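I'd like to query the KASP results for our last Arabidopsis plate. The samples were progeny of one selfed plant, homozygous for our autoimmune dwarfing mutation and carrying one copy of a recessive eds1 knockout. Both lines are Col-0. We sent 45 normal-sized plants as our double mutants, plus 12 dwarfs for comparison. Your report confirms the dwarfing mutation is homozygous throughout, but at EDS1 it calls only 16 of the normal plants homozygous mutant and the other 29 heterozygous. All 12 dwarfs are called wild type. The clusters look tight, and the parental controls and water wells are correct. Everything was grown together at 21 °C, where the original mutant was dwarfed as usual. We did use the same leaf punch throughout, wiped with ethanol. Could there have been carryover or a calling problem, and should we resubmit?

The calls are very likely right, and I wouldn't resubmit. Your results suggest that losing one copy of EDS1 is enough to suppress the dwarfing.

If suppression needed both copies lost, all the normal plants would be homozygous and about two thirds of the dwarfs heterozygous. Instead, your normal plants split 16:29, almost exactly the 1:2 expected if heterozygotes also grow normally, and every dwarf is wild type. Dominance depends on the trait and background, so a knockout can be recessive for pathogen resistance yet dominant as a suppressor of autoimmunity. One working copy may leave signalling below the threshold for dwarfing, though the genotypes alone can't establish that mechanism.

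Carryover from the punch is a poor fit. It would tend to smear the clusters and affect some dwarfs too, rather than produce a clean Mendelian ratio. Tight clusters and correct controls likewise argue against miscalling, and the dwarfs growing alongside make temperature rescue unlikely.

Here is what I'd do next:

1. Use the 16 homozygotes as your double mutants, and collect seed from each separately. Keep several heterozygotes as well.
2. Sow about 40 to 60 progeny from each of three or four heterozygotes at 21 °C, alongside progeny of the doubles and the original dwarf. The heterozygous families should give about one quarter dwarfs, all wild type at EDS1, while the doubles should give none. If the supposed heterozygotes never produce dwarfs, revisit the assay.
3. Compare rosette weight and PR1 expression across the three genotypes and Col-0. Heterozygotes may look normal while retaining some immune activation, so they shouldn't stand in for doubles.
4. If you want an independent check sooner, take fresh tissue from about four plants per genotype with clean tools, and test it by gel-based PCR or Sanger sequencing across the eds1 lesion.

In future crosses with this line, select doubles by genotype, since only about a third of the normal-sized plants from a heterozygous parent will be the ones you want.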